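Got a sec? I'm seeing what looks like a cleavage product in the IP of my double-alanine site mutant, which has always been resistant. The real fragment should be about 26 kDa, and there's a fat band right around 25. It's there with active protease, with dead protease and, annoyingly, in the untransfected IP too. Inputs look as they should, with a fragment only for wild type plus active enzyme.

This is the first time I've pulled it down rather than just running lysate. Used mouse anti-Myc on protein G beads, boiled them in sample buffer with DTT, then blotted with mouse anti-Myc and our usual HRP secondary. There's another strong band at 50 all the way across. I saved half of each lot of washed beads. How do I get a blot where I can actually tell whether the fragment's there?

That's almost certainly antibody light chain at 25 kDa and heavy chain at 50, both detected by your anti-mouse secondary.

Elute the saved beads as before and probe a fresh blot with HRP-conjugated anti-Myc, without secondary. Rabbit anti-Myc with an anti-rabbit secondary cross-adsorbed against mouse IgG also works. To keep your current primary, use an Fc-specific anti-mouse secondary, which leaves the 50 kDa band but should clear 25.

Run a 12% gel, including the untransfected IP and wild type plus active protease. You can trust the mutant lane once the first is blank at 26 kDa and the second shows the fragment.

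Load only half of each eluate so you have another go. If background persists, repeat the IP with anti-Myc nanobody beads, which have no light chain.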